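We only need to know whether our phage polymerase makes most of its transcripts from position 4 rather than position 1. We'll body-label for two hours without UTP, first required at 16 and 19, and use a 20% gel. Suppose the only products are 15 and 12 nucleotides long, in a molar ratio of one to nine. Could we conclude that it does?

When length is your only identifier, two products can hide in one band and inflate the one you had in mind. Your spacing allows that. Downstream RNA leaking past 16 and stopping at 19 would be 15 nucleotides long, just like upstream RNA. Without 5′-end evidence, the upstream share could be anywhere from zero to about a tenth.

Now consider which way that pushes your answer. Every misassigned molecule really belongs to position 4, which already has about nine tenths. A correction could only widen its lead, and you aren't claiming that position 1 is used at all.

So yes. Run it as planned, and on that result report position 4 as the dominant start.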